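# Turning inducible Cas9 down to stop leak can cost you the harder edits in Synechocystis

When a plasmid carries inducible Cas9 into the polyploid cyanobacterium Synechocystis PCC 6803, a design can transform well and still edit poorly. Cas9 weakened with a degradation tag handles easy edits but rarely edits any site when three are targeted together. It can also fail on a deletion of about 2 kb that untagged Cas9 completes. Nor is a weak switch necessarily tight: with a fluorescent reporter, theophylline riboswitch C is both weak and leaky. The usual precaution of minimizing expression to protect transformants therefore solves only half the problem. You also need enough activity after induction.

The likely reason is that weak designs make too little Cas9 to edit every chromosome copy, while leaky ones kill cells before induction. Designs using the PconII promoter also appear to edit poorly. Ptrc gives higher reporter output and better switching, but its leader (the 5′ untranslated region and a constant region), rather than promoter strength, could explain the gain, so copy both.

On an RSF1010 plasmid carrying the repair template and a weakly expressed guide RNA, drive untagged Cas9 with Ptrc, its leader and riboswitch B. This design is more versatile than either tagged Cas9 or the stronger, leakier riboswitch E* behind a weakened Ptrc. The E* design does better on some deletions but gives few transformants with some guides. Riboswitch B is a partial solution: a site can yield no edits, insertions of about 1 kb are rare, and complete triple edits are few even after a second induction. Tagged Cas9 is enough for a short insertion at rbcL or for deleting nblA. Performance in other substrains or hosts isn't established.

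Select transformants without inducer, then plate fresh colonies directly on 0.25 mM theophylline. After 10–14 days, screen green, unbleached colonies by PCR for loss of the wild-type allele. To remove the plasmid afterwards, build in the counterselection marker MazF, carrying an LVA degradation tag and driven by nickel-inducible PnrsB. Plating on 10 μM nickel without the selecting antibiotic cures roughly a quarter to three quarters of colonies.

Induction usually kills most cells, but high survival does not prove failure. At nblA, editing starts without inducer, and most cells survive induction and are fully edited. Before discarding a guide that kills poorly, compare the genotypes of colonies grown with and without theophylline.

By default, start with Ptrc, its full leader, riboswitch B and untagged Cas9, and judge the result by genotype rather than by killing.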